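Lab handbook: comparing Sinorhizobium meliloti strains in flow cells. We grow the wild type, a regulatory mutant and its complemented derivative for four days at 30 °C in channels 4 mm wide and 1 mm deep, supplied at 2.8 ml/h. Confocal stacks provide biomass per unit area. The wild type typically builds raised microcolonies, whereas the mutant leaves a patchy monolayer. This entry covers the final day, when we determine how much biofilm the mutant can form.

1. Do not stain straight away. Growth flow exerts about 1 mPa and can leave unattached cells, which SYTO 9 labels alive or dead. These can make a severe defect look partial.
2. Increase flow stepwise in spare wild-type channels. Choose a rate and duration that clear drifting cells and let biomass level off without tearing microcolonies. No universal setting is established.
3. Photograph marked fields by transmitted light, because fragile biofilm may also be lost.
4. **Flush every channel identically** with complete medium at 30 °C, so all strains face one test. Log the duration and ml/h, since pump speeds depend on tubing.
5. Revisit the fields. Record vanished clumps as loosely associated cells.
6. Restore 2.8 ml/h and stain with SYTO 9 and propidium iodide. Measure retained biomass and the membrane-damaged fraction, and note filaments, which suggest inhibited division. Only viable, retained clumps count as biofilm.
7. Confirm an intact wild type, planktonic growth of the mutant and flush-resistant complemented biofilm. These guard against excessive force, poor growth and unrelated mutations.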